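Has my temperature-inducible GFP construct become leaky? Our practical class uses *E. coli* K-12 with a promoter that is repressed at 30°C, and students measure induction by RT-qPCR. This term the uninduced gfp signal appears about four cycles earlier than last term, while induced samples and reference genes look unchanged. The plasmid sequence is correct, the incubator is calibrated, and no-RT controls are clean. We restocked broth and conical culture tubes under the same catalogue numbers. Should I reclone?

Data like these arise when something raises the uninduced baseline while the induced level stays put. With perfect doubling, four cycles means about sixteen times more background, and so sixteen times less apparent induction.

Before recloning, test the tubes. Some plastics can turn on vapA in *Rhodococcus equi* at a normally repressing temperature, and lots sharing a catalogue number can differ. The evidence is narrow and does not establish the same effect in *E. coli*.

Raise three independent starters in glass at 30°C. Divide each between glass and your conical tubes, including the old lot if any remains. Use one broth batch, and match fill, shaking and harvest phase. Check pH, stabilize RNA promptly, and compare normalized gfp levels with those in glass.

If plastic reads higher, write glass into the class protocol, starters included, and allow only recorded lots that match it within replicate scatter. Simply buying another polymer guarantees nothing. If glass is equally high, the tubes are unlikely to be responsible, so examine the new broth and the host strain next.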